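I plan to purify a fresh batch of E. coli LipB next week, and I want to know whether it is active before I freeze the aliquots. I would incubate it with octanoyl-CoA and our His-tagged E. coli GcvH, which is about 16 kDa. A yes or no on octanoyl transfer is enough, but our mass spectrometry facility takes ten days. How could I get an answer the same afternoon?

Use a 12% SDS-PAGE gel. A gain of 126 Da sounds far too small to resolve, but octanoylated His-tagged E. coli GcvH runs visibly faster than the apo protein, so waiting for a mass would cost you ten days for nothing. Quench the reaction in SDS loading buffer and load it beside apo-GcvH and a reaction without LipB. Look below the apo band, even though the product is heavier. If a lower GcvH band appears only with LipB, your batch is active and you can freeze the aliquots.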